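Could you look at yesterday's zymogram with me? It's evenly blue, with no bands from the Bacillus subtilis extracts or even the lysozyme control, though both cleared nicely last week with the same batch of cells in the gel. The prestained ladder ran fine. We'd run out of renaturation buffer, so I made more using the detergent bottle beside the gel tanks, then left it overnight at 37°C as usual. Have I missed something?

My bet is that the bottle beside the tanks was SDS, and your buffer needed Triton X-100. SDS would keep everything denatured, including the lysozyme, while leaving the ladder looking normal. Check the label first.

Remake the buffer with your usual recipe, or use 25 mM Tris-HCl at pH 7.5 with 1% Triton X-100 and 10 mM magnesium chloride. Wash a fresh gel twice in water for 15 minutes, give it 30 minutes in buffer, then change the buffer and leave it overnight at 37°C with gentle rocking.

If the bottle really was Triton, check whether you mistook a diluted stock for neat detergent. After that, measure the buffer's pH and make sure no ingredient was left out. The cells are an unlikely culprit, given last week's result.

To confirm it, run lysozyme and extract on both halves of one gel, then incubate one half in the suspect buffer and the other in fresh. Bands in only the fresh half settle it. If both stay blank, spot fresh lysozyme onto a washed, unstained piece of gel. Clearing there points to sample preparation or refolding, while none means you should recast with fresh substrate.

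You can try washing yesterday's gel and incubating it in the correct buffer, but alkaline staining may have finished off the enzymes, so rerun it anyway.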